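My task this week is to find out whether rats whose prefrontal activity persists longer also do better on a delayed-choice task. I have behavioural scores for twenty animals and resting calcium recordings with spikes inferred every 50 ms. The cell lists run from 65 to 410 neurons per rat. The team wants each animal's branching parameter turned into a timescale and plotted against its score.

My timescales could end up ranking cell yield. Summing a fixed sample of neurons into slow frames can depress multistep regression's m, severely below roughly 100 cells, which shortens τ. Before viewing scores, I will fit the slopes of summed activity A(t+k) on A(t) to b·m^k across random subsets of several sizes. I will choose one count where m plateaus, provisionally 125 or more, list the rats excluded below it, and average repeated draws. Only then will I correlate τ = −50 ms/ln(m) with performance. Matching is unproven, so I will try other counts too.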